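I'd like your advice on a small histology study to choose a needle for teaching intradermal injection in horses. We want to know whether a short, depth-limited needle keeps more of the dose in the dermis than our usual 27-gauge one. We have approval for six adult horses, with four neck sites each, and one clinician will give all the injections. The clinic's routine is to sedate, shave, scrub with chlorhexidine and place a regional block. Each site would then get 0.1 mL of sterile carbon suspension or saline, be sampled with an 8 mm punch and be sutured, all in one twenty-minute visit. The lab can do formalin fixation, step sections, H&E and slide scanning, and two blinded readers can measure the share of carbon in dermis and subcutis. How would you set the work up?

Comparing needles within each horse, with one clinician and blinded readers, suits this question. Twenty minutes is no obstacle to the measurement, because you want initial placement and carbon stays put through processing. Anaesthetic could distort the layers if infiltrated under the sites, but a regional block placed away from them should not.

My main concern is whether the biopsy will contain the dose. A 0.1 mL bleb is already about as wide as your punch, and fluid that passes through the dermis can spread farther in loose subcutis. A core that separates just below the dermis would leave that carbon in the horse. A largely failed injection could then score as almost wholly dermal, making the needles look alike. I can't say how often this would happen, but step sections and blinding cannot recover missing tissue. Clipping the rim of a dermal bleb matters less, although it makes the shares approximate.

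You also have only 24 sites. Splitting them equally with saline leaves one measurable injection per needle per horse, and saline contributes nothing to the carbon share. It would help in assessing tissue reaction, but little will develop so soon, and injected carbon should be readily distinguishable from epidermal and follicular melanin.

Keep the clinic's routine and the lab's workflow, but put carbon in all four sites, randomizing two to each needle. Take each punch, centred on the deposit, through the subcutis to the fascia, cutting the base free with scissors and recording any black left in the wound as escaped dose before suturing. Then compare the needles as six paired horse averages, treating the dermal share from any stained wound bed as an upper limit.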